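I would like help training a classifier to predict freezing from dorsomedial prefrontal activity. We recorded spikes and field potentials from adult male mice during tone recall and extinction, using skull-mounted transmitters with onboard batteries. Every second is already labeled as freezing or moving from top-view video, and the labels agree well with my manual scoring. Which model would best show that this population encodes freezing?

Labels like yours arise whenever a mouse stops moving, including when it rests its transmitter on the floor or wall. Human scorers share that ambiguity, so any classifier might learn rest.

Evidence on this is only qualitative, so test your hardware first. Film habituated, unconditioned mice laterally for a complete session, equipped and unequipped. If posture and mobility are normal, proceed with logistic regression, tested on held-out sessions. If ambiguous propping is common, abandon these labels. Decoding freezing then requires new recordings with lighter or supported equipment. Alternatively, obtain freezing from a separate cohort without transmitters, and analyze your existing recordings around tones.

You can also examine strong 4 Hz episodes. Apply a zero-phase 2–6 Hz filter to the field potential and mark where its Hilbert amplitude envelope exceeds the median plus one median absolute deviation, both taken before the first tone. Confirm a distinct spectral peak, and that the ratio of 2–6 Hz to 1–100 Hz power rises during conditioned tones. Call these episodes a neural state. They are unvalidated as freezing labels and would make your encoding claim circular.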